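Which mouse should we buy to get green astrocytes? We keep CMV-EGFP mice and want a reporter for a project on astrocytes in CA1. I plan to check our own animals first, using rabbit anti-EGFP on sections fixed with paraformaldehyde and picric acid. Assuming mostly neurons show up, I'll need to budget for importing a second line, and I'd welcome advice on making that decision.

Astrocytes in fixed CA1 from your line stain only faintly for EGFP by the standard protocol, even beside bright neurons, and they stain much more strongly once the tissue has been heated. Your proposed check could therefore make you replace a usable mouse. Ahead of the primary, give the sections a 15-minute bath at 80°C in 0.1 M Tris/50 mM glycine, pH 8.0. Co-label for GFAP, and include nontransgenic tissue handled and photographed identically. If astrocytes stand clear of that control and antibody detection suits your project, keep the line you have.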